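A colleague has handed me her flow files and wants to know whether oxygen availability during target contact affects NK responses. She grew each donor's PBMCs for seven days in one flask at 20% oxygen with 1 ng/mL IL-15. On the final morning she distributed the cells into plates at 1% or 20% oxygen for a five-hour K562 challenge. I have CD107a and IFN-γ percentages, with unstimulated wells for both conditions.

Day 7 would worry me if the arms had spent the week at different oxygen levels, because the normoxic cells would have divided more and lost cytokine output, potentially disguising suppression. These cells shared a flask until the assay, so both arms have the same division history. I can analyse the files as they are. I will subtract each condition's unstimulated percentage, calculate the 1%/20% ratio per donor, and show the paired values. Any consistent difference reflects oxygen during the challenge, and I have no reason to request an earlier harvest.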